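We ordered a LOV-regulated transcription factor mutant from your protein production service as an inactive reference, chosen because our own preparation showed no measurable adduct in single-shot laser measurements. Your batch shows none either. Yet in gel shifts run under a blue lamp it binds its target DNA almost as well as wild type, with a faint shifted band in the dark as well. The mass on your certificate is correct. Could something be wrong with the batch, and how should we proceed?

The batch is probably fine, since the mass is correct and both preparations behave alike spectroscopically. More likely, the mutant is still light responsive. If it retains the reactive cysteine, inefficient adduct formation could escape a single shot yet accumulate under a lamp. Without that cysteine, flavin photoreduction to the neutral semiquinone can still drive signalling. Faint dark binding is common in wild type too.

1. Record spectra before and after several minutes under your lamp in gel shift buffer. Growth near 390 nm with 450 nm bleaching suggests adduct, while absorption around 570 to 620 nm indicates semiquinone.
2. Titrate both preparations alongside wild type, lit and under dim red light, with nonspecific competitor DNA. If only ours binds, we should investigate the batch.

For an inactive reference, I'd use a DNA-binding-domain mutant, or dark wild type as an immediate baseline.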